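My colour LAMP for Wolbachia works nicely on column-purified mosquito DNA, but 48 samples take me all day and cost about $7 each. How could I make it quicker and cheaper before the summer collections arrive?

Drop the columns and use a crude lysate, since extraction is probably most of your time and much of your cost.

I'd crush each mosquito in 100 µL of nuclease-free water, heat at 95°C for 10 minutes, spin briefly, and test 1 µL of a 1:10 dilution. Dilution reduces inhibitors and pigment, and water avoids adding buffer that interferes with a pH-based colour change. With strips or plates and a multichannel pipette, 48 samples should take about two hours. Test lysates that day or freeze them.

Next, halve the reaction to 12.5 µL, keeping concentrations the same and using a heated lid or oil overlay. Together, these changes should bring you to roughly $1.50–2.50 a sample, depending on your mix.

Before summer, split homogenates from about 20 positives and 10 negatives between both methods, including weak positives and blood-fed females. Try neat, 1:5 and 1:10 lysate, read at 30 and 40 minutes, and choose conditions that keep negatives clean. Check the colour before heating, because lysate alone can shift it. Weak reactions can also amplify without turning a pH dye, so compare tenfold dilutions of positive DNA in water and in negative lysate. If you lose weak positives, try boiling in 5% Chelex, and confirm negatives by qPCR or fluorescent LAMP until sensitivity recovers. Keep columns for doubtful results.

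Pools of five save more if prevalence is below about 10%, but little if Wolbachia is common. For cheap disposable pestles, melt the ends of pipette tips closed.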